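When a blocker removes part of a response, whose part was it?

Biochemists measure receptor binding by displacing a labelled antibody fragment with excess unlabelled fragment. If the labelled one carries a cell-penetrating peptide, the competitor can also lower binding to cells lacking the receptor, possibly by disrupting nonspecific contacts. The receptor's share can then be overstated.

Physiologists silence sensory nerves with capsaicin to learn how much they widen blood vessels. However, the treatment releases a peptide that also suppresses nitric oxide, a dilator made by the vessel lining. Again, two losses are booked to one account.

**Exercise**

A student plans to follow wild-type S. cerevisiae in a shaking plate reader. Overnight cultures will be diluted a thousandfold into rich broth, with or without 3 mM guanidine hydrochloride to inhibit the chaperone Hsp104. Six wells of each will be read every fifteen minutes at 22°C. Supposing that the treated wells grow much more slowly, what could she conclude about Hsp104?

**Solution**

Her inference rests on the difference made by a single blocker, and such a difference includes every contributing process that the blocker disturbs. Hsp104 corresponds to the receptor or nerves, and other requirements for growth to the nonspecific contacts or nitric oxide. She risks overstating the need for Hsp104.

On agar, guanidine's toxicity depends strongly on temperature. Almost innocuous at 30°C, 3 mM inhibits wild type near 22°C, especially after dilution. The mechanism is unproven, and broth needs its own check, but slow wells would show only guanidine sensitivity.

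She should test 0, 0.5, 1, 2 and 3 mM at her actual inoculum, at both temperatures. She may attribute the slowing to Hsp104 only if deleting the gene reproduces it at 22°C without drug.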